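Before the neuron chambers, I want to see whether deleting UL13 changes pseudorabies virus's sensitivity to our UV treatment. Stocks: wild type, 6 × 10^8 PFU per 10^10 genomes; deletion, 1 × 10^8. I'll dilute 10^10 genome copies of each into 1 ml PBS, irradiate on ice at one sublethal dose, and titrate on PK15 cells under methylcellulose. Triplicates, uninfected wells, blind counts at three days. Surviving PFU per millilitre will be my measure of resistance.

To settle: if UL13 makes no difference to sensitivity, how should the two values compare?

I'll start with what goes into each tube. Equal genome copies give me 6 × 10^8 PFU/ml of wild type but only 1 × 10^8 PFU/ml of the deletion. UV inactivates a fraction of the infectious particles, so equal sensitivity preserves that starting gap. If, for illustration, 1% survives, I get 6 × 10^6 and 1 × 10^6 PFU/ml.

That matters because surviving PFU per millilitre combines starting infectivity with resistance. The built-in difference is sixfold, about 0.8 log, which is easily enough to make the deletion look UV-sensitive when it isn't. Replicates and blind counting would simply reproduce it.

I also wonder about shielding, since the stocks may contribute different amounts of medium and debris. At these particle numbers the virions themselves absorb little, and stocks well diluted in a shallow layer of PBS should receive much the same dose. I'd only worry if crude stock made up a substantial, unequal share of each millilitre.

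So if UL13 makes no difference, I expect wild type to give about six times as many surviving PFU per millilitre as the deletion. I would titrate a mock-irradiated aliquot of each dilution, held on ice alongside, and measure resistance as irradiated titre divided by that virus's own mock titre. Those surviving fractions should be equal. Matching by genomes can stay, and equal raw titres after UV would actually mean that the deletion survived about six times better.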